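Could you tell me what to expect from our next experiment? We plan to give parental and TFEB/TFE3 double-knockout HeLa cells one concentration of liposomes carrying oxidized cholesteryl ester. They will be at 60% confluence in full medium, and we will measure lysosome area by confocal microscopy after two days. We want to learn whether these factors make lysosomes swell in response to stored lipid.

Your comparison relies on the deletion removing the response while sparing the steps that lead up to it. Biological parts often have several jobs, so taking one away can cause a failure somewhere you weren't looking. When the leading segment of trypsin's precursor is swapped for a new activation site, for instance, yield and activity can both fall, possibly because that segment also helps folding. A good site gets blamed.

Your factors' second job could be helping cells take material in. If so, the knockout's lysosomes should swell less simply because they hold less lipid, and you would overrate the factors' part in swelling.

In mouse fibroblasts, this double knockout can reduce dextran accumulation without any starvation, and leave no detectable cholesterol gain from liposomes. What looks like protection may therefore be lipid that never arrived. Findings differ among labs, so I can't promise either outcome in HeLa cells.

Measure uptake before you image. Try several doses and times, wash, and subtract vehicle cholesterol from treated cholesterol, both per milligram of protein. If the knockout falls short, raise its concentration until loads agree, checking vehicle toxicity as you go. A difference caused by delivery alone should then disappear.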